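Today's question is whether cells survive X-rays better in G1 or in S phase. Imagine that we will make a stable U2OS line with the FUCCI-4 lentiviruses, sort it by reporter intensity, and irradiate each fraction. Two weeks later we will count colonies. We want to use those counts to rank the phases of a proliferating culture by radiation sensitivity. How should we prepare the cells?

Rush this, and your G1 sample will include cells that were hardly cycling before irradiation. The U2OS cells brightest for both Cdt1 and SLBP look like excellent G1 cells, yet they bear markers of quiescence or senescence, and some sit still for days. The line matters too, because stable H1-Maroon1 may slow its growth. You can tell G1, S, G2 and M apart with the other three reporters, so cut that marker out before packaging. Then gate out the double-bright cells, and irradiate the low-Geminin, low-Cdt1, moderate-SLBP population as your G1 sample.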